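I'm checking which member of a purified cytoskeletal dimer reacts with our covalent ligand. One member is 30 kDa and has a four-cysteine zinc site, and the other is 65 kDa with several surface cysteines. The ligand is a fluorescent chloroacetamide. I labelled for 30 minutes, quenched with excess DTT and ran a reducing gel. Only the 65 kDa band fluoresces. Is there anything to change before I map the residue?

Your workflow can stay as it is. Labels wander between subunits when they are attached by an exchangeable disulfide, as with rabeprazole-type probes at zinc sites. Those reactions need N-ethylmaleimide present from the outset and only minutes of labelling. Your chloroacetamide makes a stable thioether that neighbouring thiols cannot relocate, and capping beforehand could block the very cysteine you want. Take the 65 kDa protein as the reacting subunit. Digest that band, locate the adduct by tandem mass spectrometry, and confirm it by mutating the residue.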